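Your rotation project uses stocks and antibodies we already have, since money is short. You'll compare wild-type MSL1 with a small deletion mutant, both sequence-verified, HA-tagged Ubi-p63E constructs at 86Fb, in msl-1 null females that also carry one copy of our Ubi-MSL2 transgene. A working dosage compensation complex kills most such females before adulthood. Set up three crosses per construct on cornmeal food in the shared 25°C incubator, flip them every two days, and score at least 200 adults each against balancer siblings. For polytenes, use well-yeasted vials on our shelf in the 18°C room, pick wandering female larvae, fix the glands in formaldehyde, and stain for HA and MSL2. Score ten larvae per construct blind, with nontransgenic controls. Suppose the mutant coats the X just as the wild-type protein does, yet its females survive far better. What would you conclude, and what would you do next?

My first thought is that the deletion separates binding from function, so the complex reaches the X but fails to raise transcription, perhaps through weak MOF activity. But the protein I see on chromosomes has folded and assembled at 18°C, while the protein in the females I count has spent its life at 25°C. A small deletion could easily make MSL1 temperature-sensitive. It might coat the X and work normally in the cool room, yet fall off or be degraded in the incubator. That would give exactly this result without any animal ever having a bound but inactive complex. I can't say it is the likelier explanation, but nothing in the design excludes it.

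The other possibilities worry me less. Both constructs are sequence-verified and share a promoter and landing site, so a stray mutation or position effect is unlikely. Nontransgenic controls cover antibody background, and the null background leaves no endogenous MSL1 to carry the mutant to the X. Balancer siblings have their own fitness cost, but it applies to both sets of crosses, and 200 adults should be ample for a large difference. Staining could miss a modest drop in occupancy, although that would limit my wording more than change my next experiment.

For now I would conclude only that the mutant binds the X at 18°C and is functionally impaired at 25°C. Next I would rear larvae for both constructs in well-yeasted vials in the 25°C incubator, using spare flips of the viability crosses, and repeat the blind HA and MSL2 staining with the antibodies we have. Would fading prove that the deletion makes the protein sensitive to warmth? It would suggest that only if the two rooms supplied equal amounts of protein, and calling a promoter constitutive does not guarantee it. Experimental measurements indicate that Ubi-driven MSL1 and MSL2 can accumulate to higher levels at 18°C. Nobody could derive that from the design, and the support is thin enough that it needs checking in our stocks. It means that a mutant which binds poorly at any temperature might look normal in the cool room through sheer abundance.

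I would therefore also run an HA and MSL2 immunoblot, normalized for loading, on glands from females carrying each construct at each temperature. More protein at 18°C for both constructs, with mutant coating lost at 25°C, would fit a targeting defect hidden by dosage, although folding could still contribute. I would propose separation of function only if the mutant coats normally at 25°C, at comparable protein levels, while its sisters survive.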